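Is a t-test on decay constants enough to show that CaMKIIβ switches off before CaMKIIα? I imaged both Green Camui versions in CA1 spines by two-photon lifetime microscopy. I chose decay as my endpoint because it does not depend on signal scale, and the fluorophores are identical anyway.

That test only shows whether the sensors differ. Double tagging leaves α holoenzymes intact but appears to leave much of β in smaller species. Since subunits prolong activity by phosphorylating their neighbours, this could shorten decay as well as reduce buildup.

Size both sensors in HEK293 lysates using Superose 6 with GFP detection, looking for peaks later than singly tagged references. If you find them, exclude cleavage, try new linkers or untagged subunits, and repeat sizing and spine imaging. Reimaging matters because the evidence comes from lysate, and real isoform differences remain possible.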